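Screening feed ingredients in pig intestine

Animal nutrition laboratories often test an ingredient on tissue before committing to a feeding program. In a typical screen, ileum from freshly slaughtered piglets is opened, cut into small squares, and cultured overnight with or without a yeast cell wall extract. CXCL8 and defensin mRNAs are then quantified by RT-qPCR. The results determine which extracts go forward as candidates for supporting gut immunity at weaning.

An active ingredient may be wrongly rejected if only the squares are extracted. Cultured ileum can shed its villi, and the responding cells may leave with them. Good RNA yield offers no reassurance, because the residual wall supplies it.

Prepare two samples from every well:

1. On ice, remove the square, rinse it gently in cold PBS, and homogenize it alone.
2. Using a wide-bore tip, combine that rinse with all the medium and a rinse of the well.
3. Pellet the fragments at roughly 500 × g for five minutes at 4 °C, and lyse them at once.

Compare treated pellets with control pellets, and walls with walls, using 2^−ΔΔCq and counting each piglet once. Villi from tissue bearing a Peyer's patch may respond more strongly. The pig's ileal patch forms a long continuous band, so cut both members of a pair either on it or off it.

This approach rests on limited mouse evidence. Before screening, inspect the pig pellets for villi and check that RNA yield and integrity are comparable between treatments.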